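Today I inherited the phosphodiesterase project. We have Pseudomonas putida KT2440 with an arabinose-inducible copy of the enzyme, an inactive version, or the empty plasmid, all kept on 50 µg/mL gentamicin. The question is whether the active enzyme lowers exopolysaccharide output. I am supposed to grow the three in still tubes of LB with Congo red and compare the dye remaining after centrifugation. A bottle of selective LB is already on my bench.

That bottle is for the overnights only. Gentamicin can bring Congo red out of solution, probably because the positive antibiotic pairs with the negative dye. The solid would end up in my cell pellet, and even a strain making little polysaccharide could look like a strong binder. That could hide the very decrease I am looking for.

Could I just put gentamicin in the reference too? That would still leave less soluble dye to work with, and I cannot assume equal precipitation with and without cells. It has to stay out of all the assay tubes.

My plan is as follows.

1. I will incubate and centrifuge cell-free dye medium alone, with arabinose, and with gentamicin as a separate test. A red deposit or weaker supernatant means interference. The evidence for the gentamicin effect is qualitative, so I want to see how our own medium behaves.
2. I will grow the three strains overnight under selection, pellet them, and take them up in LB without antibiotic.
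3. I will set each to OD600 0.05 in LB with arabinose and 40 µg/mL Congo red. Alongside go cultures lacking dye and dye medium lacking cells, none with gentamicin.
4. Once they have stood together for the full incubation, I will disrupt the pellicles, spin at 14,000 × g for five minutes, and measure A490 with plain LB as zero.
5. I will compute percent bound as 100 × [1 − (S − B)/C], with S from the dyed culture, B from its undyed partner, and C from the cell-free medium. If growth varies, I will express this per unit biomass.
6. I will plate dispersed endpoint samples, set aside before spinning, on selective and nonselective agar. The first count divided by the second gives plasmid retention.

Plasmid loss would tend to make the enzyme look less effective. If retention is poor or uneven, I will shorten the run, integrate the constructs, or move to an antibiotic that passes my cell-free test.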